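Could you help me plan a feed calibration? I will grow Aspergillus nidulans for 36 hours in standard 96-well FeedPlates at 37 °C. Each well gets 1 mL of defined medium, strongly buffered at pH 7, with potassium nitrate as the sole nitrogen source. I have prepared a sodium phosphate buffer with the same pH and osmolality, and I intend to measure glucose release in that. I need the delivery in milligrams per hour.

Your buffer is suitable. Matched buffers mislead when standard plates will be used with ammonium medium, because about 20 mM ammonium or more roughly halves measurable glucose delivery. Your nitrogen comes from potassium nitrate, which causes no such reduction, so go ahead as planned.

1. Fill wells of the plate type you will culture in with 1 mL of sterile buffer. Allow three separate wells for each time point, so that sampling does not disturb later readings.

2. Incubate at 37 °C with the seal and shaking you will use for the fungus. Release increases with temperature and with falling osmolality, so the matching you have done matters.

3. Harvest wells across the run, for example at 3, 6, 12, 24 and 36 hours. Weigh the plate at the start and before and after each harvest to track evaporation.

4. Assay glucose and multiply each concentration by the remaining volume to get the mass per well. Differences of around 10% between wells are normal.

5. Fit m = v × t + m0, where m is glucose mass and t is time. The slope v is the delivery in milligrams per hour. Leave the intercept m0 free, because it represents the initial burst, and forcing the line through zero would inflate the slope. If the last points flatten, fit only the straight portion and use the line only within that period.

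6. Use the fitted rate as it stands, with no adjustment for the nitrogen source. The total supplied by the end is 36 × v + m0, provided release stays linear.

7. In the cultures, check that residual glucose is near zero and that oxygen transfer settles to a low plateau after the initial batch phase. Together these show that the feed limits growth. Check the final pH too, since release is nearly constant between pH 6.5 and 8 but may change outside that range.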